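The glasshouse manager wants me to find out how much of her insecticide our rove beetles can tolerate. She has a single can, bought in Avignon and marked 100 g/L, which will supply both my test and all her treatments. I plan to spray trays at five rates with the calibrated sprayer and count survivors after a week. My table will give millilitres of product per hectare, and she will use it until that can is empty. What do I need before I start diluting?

My rates are in millilitres of product, and she will spray from the very can I test. Active content would matter if I were quoting grams of active ingredient, since French crop insecticides and fungicides assay from about a quarter under their labels to some 40% over. But the 100 g/L never enters my arithmetic. Whatever the can holds, a millilitre in my test equals a millilitre in her tank, so measuring its strength could not change my advice. I'll shake it, make the five dilutions and spray.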